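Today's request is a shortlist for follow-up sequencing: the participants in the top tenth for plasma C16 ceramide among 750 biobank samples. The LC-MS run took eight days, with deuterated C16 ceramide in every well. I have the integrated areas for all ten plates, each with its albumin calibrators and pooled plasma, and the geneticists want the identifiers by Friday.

Ranking on one curve could select people by injection day, because the area ratio can drift even against ceramide's own deuterated analogue. Averaging curves would leave that ranking unchanged. I will fit each plate's calibrators separately as ratio = a + b × concentration, weighted 1/concentration, then compute (ratio − a)/b using the acceptable curve nearest each injection in time. Drift is not inevitable, so I will plot the slopes to see. I will rank people only once the recalculated pools are precise and flat across all eight days, without steps.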